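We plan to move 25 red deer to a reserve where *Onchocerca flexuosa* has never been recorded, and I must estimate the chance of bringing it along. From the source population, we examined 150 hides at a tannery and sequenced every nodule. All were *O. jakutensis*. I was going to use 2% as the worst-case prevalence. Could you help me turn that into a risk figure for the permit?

Tannery samples contain only what came off with the skin. That includes *O. jakutensis* nodules, but most *O. flexuosa* nodules sit in the fascia of the back muscles and would have gone to the butcher. Your source population could be commonly infected and still give these results, so withdraw the 2% and tell the permit office that this species has yet to be assessed.

Obtain a new input from culled source animals, taken regardless of visible lumps. Before trimming, examine each carcass between shoulder blades and sacrum and across the thighs, along with its own hide. Identify the worms by morphology plus nd5 or cox1.

If you find *O. flexuosa*, estimate its prevalence p from those animals. If all n are negative, the upper 95% limit is about 3/(n × s), where s is the chance of detecting an infected deer. Show several plausible values of s for the full examination. Assuming independent, comparable animals, the chance of moving at least one carrier is then 1 − (1 − p)^25.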